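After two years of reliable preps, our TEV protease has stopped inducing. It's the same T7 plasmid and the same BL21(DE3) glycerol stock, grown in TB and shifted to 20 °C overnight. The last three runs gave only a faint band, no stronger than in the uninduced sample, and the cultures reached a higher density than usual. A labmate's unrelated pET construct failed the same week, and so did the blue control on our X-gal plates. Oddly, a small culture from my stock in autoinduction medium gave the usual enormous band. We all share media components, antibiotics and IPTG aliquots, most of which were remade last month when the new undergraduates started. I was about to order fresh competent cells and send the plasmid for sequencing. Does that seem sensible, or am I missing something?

Your IPTG is almost certainly the problem, so hold off on the cells and sequencing. Autoinduction uses lactose, and that enormous band shows that your strain and plasmid are fine. IPTG also links your failures to your labmate's and to the X-gal control, and the higher density fits cultures that were never induced.

Most likely, last month's stock was made too dilute or from the wrong bottle. Make a fresh 1 M stock yourself by dissolving 2.38 g in water to a final 10 mL, then filter sterilize it and freeze aliquots at -20 °C. Bad powder is less likely, but borrow a working aliquot from another lab to cover that too. The remaining possibility is glucose in the remade media, which would suppress both induction and blue color.

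To tell these apart, grow one TB culture to an OD600 of about 0.6 and split it four ways. Leave one uninduced, and give the others the suspect, fresh or borrowed IPTG at a nominal 0.5 mM. After three hours at 37 °C, run whole-cell samples matched by OD on a gel, since solubility doesn't matter for this test. If fresh and borrowed both work, discard the old aliquots. If only the borrowed one works, replace the powder. If none works, repeat in another lab's medium and remake yours.

Meanwhile, you can make your TEV in autoinduction medium, growing for about four hours at 37 °C and then roughly 24 hours at 20 °C in well-aerated flasks. Warn the lab now, because white colonies on recent X-gal plates may not contain inserts, and check the calculations for the other stocks made that month.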